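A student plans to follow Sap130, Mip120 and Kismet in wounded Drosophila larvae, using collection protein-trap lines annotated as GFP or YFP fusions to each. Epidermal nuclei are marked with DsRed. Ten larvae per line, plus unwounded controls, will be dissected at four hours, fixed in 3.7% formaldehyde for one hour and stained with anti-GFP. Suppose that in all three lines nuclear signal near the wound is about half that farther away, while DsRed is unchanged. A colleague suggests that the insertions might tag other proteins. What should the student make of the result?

A protein trap reports the annotated protein only if its fluorescent exon is spliced in frame into that gene's transcript. Collection lines are occasionally misannotated or carry second insertions. Here, however, all three give the nuclear signal expected of these chromatin proteins. Overturning the overall result would require three separate errors, each happening to label another nuclear protein, which is unlikely. Even a wrong identity would change the name attached to a decline without explaining the decline away.

The staining deserves a thought because standard immunofluorescence assumes thin, evenly accessible material, whereas larval epidermis lies against impermeable cuticle and may carry debris or a melanized scab at the wound. DsRed fluorescence needs no antibody, so it does not control for access. However, dissection exposes the basal face of what is a single cell layer, and near and distant nuclei share the same fixation. Halving the signal would require a substantial local barrier, plausible directly under a plug but much less so across the surrounding cells. Shading by melanin should also dim DsRed, and anti-GFP recognizes YFP well.

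Damaged nuclei might also leak protein. Retained DsRed argues against gross rupture or cell loss, although this very stable marker cannot show that the decline is unique to these three proteins.

The student should take the result as a real, local reduction of roughly half in the nuclear levels of the tagged Sap130, Mip120 and Kismet at four hours, provided the unwounded controls are spatially uniform. It does not yet distinguish degradation, export and reduced synthesis, or show that the loss is needed for healing. RT-PCR across each fusion junction, or loss of signal after gene-specific RNAi, would answer the colleague cheaply, and native fluorescence would confirm the staining. Neither concern is a reason to withhold the straightforward reading.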